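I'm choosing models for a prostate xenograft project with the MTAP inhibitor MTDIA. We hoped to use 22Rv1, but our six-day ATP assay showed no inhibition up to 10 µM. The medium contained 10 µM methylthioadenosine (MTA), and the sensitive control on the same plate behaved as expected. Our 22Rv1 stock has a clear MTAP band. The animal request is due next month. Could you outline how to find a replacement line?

You may not need a replacement. Prostate cells can appear untouched at six days and still have a nanomolar IC50 at twelve. They may buffer MTA accumulation at first, possibly by raising MTAP, and a fast control line says nothing about how long that lasts. Spend the coming weeks on a longer assay.

1. Set up 22Rv1 and your control for a minimum of 12 treatment days. This is the essential change.
2. Prepare a wide MTDIA range starting around 1 nM. Run it at 0, 10 and 20 µM MTA, with a no-inhibitor culture for each. The cells' own MTA diffuses away, and the difference between 10 and 20 µM can move an IC50 by orders of magnitude.
3. Feed with fresh medium, MTDIA and MTA every 48 hours.
4. On days 4, 8 and 12, count viable cells in a small sample. Transfer the rest to larger vessels, because confluent controls would conceal inhibition.
5. Correct each total by dividing it by the product of the fractions retained at earlier passages. If you kept 90% twice, divide by 0.81.
6. Divide corrected treated totals by the corrected MTA-only total for the same day and supplement level. Interpolate the dose at 0.5 to obtain the absolute IC50.
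7. Carry on past day 12 if the IC50 is still dropping. Repeat conflicting results, as readings midway through can swing widely.
8. Record the duration and MTA concentration beside every value.

You can also blot for MTAP around day 4. An increase would hint at compensation, but it cannot substitute for the later counts.

For now, list 22Rv1 as an unresolved candidate, and replace it only if the whole course is flat. Support for this schedule is thin, particularly as a predictor of tumor response, so confirm any culture result in a pilot before committing a full cohort.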